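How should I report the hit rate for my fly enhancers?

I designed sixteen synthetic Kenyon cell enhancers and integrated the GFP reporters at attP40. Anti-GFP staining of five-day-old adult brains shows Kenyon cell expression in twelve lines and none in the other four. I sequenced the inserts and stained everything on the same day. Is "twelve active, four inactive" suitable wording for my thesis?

A green Kenyon cell arises when two things hold: the cell exists with its proper identity, and the enhancer drives expression in it. A dark brain can result from either one failing. Your sequencing, common landing site and batch staining leave the first untested, so "inactive" could be concealing a harmful phenotype. There is too little evidence to say how often this happens, but you can check your own stocks.

1. Most importantly, add a marker that does not depend on your construct. Stain roughly ten five-day-old brains per line with mouse anti-Dachshund and rabbit anti-GFP, using spectrally distinct secondaries. Include one of your expressing lines.

2. Identify the Kenyon cell bodies around the calyx, because Dachshund is found in other neurons too. Take stacks through the entire clusters and record both signals for every brain, judging cluster size and intensity against the control.

3. Call a line active if Dachshund-positive Kenyon cells contain GFP. Call it inactive at this age if the clusters look normal but lack GFP. When neither signal appears, call it inconclusive.

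4. In that last case, look at the rest of the brain. Dachshund elsewhere argues that the stain worked, while none anywhere means you should repeat it. A second marker, a nuclear dye, mushroom body anatomy and another transformant can help explain a local loss. Do not claim cell death or blame the enhancer from Dachshund alone.

5. Give all three totals. If twelve remain active, your conservative hit rate is 12/16, or 75%, however many are inconclusive.

6. State what you saw, with brain counts. Today that is "GFP was undetected, and Kenyon cell presence was not examined." Afterward it may be "Dachshund-positive Kenyon cells had no detectable GFP," or "Both signals were undetectable, possibly reflecting cell loss, and activity remains unknown."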